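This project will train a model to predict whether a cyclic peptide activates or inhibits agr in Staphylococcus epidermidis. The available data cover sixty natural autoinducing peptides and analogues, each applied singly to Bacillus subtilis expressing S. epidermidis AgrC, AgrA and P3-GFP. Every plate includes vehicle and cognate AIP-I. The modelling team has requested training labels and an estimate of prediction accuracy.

Labelling will wait for competition data, because some native inhibitors activate B. subtilis reporters and would teach the model the wrong class. We will score blank-corrected fluorescence per OD600 as (sample − vehicle)/(cognate − vehicle), retaining negatives, then test every peptide at 1 µM against 200 nM AIP-I. Peptides that raise signal alone but reduce it in competition will be flagged as partial agonists and labelled using an S. epidermidis reporter. Accuracy will also be judged against native measurements. Fold changes will not be training targets, since basal AgrA activity can compress them severely.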